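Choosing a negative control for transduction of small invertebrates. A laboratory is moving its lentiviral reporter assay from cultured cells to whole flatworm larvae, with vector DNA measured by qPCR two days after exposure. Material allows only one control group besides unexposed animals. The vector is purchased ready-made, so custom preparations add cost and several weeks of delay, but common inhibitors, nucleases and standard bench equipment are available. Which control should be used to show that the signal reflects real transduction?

Use the same vector dose, heat-inactivated at 65 °C for two hours. A reverse transcriptase inhibitor is the usual choice in cultured cells, but in intact schistosome larvae even nevirapine, which needs no activation, can leave the signal unchanged despite real transduction. Other flatworms may differ, but the only control shouldn't depend on a drug acting inside the animal.

- Treat the vector with Benzonase (50 U/mL with magnesium, 30 minutes, 37 °C), then split it and heat half, so both groups receive the same residual plasmid. Wash the larvae thoroughly.
- Amplify a late reverse transcription product and normalise to a single-copy host gene, ideally in three pools per group.
- Confirm inactivation in cultured cells first, which costs no larvae.

Look for a heated group near background, roughly tenfold or more below active vector. If there is little difference, assay the same DNA for plasmid backbone. Abundant backbone indicates carryover. Heating also changes particle binding, so it cannot exclude DNA carried in by intact particles. Sequencing vector-genome junctions from the same samples closes that gap and demonstrates integration without another group.

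If more larvae become available, test their drug sensitivity with 10 µM nevirapine from two hours before exposure until harvest, against matching DMSO. It suits HIV-1 vectors, but not FIV or EIAV. Custom vector with inactive reverse transcriptase avoids uptake concerns but rarely justifies the delay. Integrase inhibitors are a poor choice because unintegrated DNA still amplifies.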